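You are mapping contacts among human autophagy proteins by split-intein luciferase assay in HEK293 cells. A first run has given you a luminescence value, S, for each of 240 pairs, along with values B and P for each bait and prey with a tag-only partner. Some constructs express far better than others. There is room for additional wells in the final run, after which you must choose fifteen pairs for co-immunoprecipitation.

**1. Why might S/(B × P) select the wrong fifteen?**

Background can grow less than proportionally with B × P. Suppose a thousandfold increase in that product raises background only a hundredfold. Division then leaves the well-expressed pair with a tenfold handicap, replacing the raw signal's bias with its opposite.

**2. What belongs in the additional wells?**

Add dozens of presumed non-interacting pairs, say 80, spanning the candidates' B × P values. Because autophagy proteins share a pathway, pair them with unrelated proteins. Include known positives and all tag-only controls in that run too.

**3. How should you choose and check the winners?**

Regress log S on log(B × P) for the negatives only, since true binders would pull the line upward. With intercept α and slope β, calculate log S − α − β·log(B × P) for each candidate. Take the highest fifteen, provided they exceed the negatives' 95th percentile, and flag any outside the calibrated range. Check that held-out negatives form a level band when their scores are plotted against log(B × P), and that known positives tend to rank high.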